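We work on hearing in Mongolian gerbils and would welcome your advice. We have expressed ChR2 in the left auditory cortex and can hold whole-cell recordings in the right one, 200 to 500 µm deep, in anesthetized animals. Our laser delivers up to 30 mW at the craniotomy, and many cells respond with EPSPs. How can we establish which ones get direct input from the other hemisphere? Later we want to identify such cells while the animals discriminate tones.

Use bright light and topical tetrodotoxin (TTX) alone in an initial set of cells, and let those cells define a latency rule for the task.

The tempting choice is the slice combination of 1 µM TTX and 4-aminopyridine (4-AP). On an intact brain, so little TTX may leave deep neurons active, allowing indirect input to pass as direct. The convulsant 4-AP is meant to restore direct responses, but with strong illumination in vivo they persist anyway, presumably because the opsin depolarizes terminals enough to cause release.

1. Set the laser to about 20 mW in a spot about 400 µm wide. Give 2 ms pulses, singly and in short trains, and measure EPSP size and onset. Less light can make direct responses late.
2. Cover the exposed cortex with 1 mM TTX. The millimolar unit is intended, and the lowest effective dose is unknown.
3. Wait until depolarizing current cannot make the cell fire, then deliver identical stimuli. A persisting EPSP marks a connected cell. A vanished one means that no direct input was detected, although a weak one remains possible.
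4. For a few connected cells, follow with topical 20 mM NBQX and 30 mM AP5, which should eliminate a synaptic response. Afterward, search the right cortex for opsin-expressing cell bodies, which would provide a local source.
5. With around 15 cells tested, plot the pre-drug onsets by group and pick the best dividing value. Direct EPSPs should start within about 5 ms.
6. During tone discrimination, classify by that value alone, keeping the illumination the same. Stay with TTX if the groups overlap substantially, and recalibrate for deeper cells or weaker expression.

This approach rests on limited evidence from mouse motor cortex, so try it on a known direct pathway in your gerbils. Should that response disappear in TTX, check the light and opsin expression first, and only then consider 4-AP.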